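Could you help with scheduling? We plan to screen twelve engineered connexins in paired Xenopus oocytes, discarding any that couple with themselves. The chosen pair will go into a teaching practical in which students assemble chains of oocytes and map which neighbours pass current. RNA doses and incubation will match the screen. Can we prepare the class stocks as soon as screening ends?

That depends on whether the screen's verdict is final. Rejecting proteins in one host can be premature if they are destined for another. An engineered connexin can, for unknown reasons, self-couple in oocytes but not detectably in mammalian cells, so a mouse project would need time for retesting.

That difficulty requires a change of host, and you have none. Your students will use oocytes under the same conditions, so a variant that self-couples in the screen would spoil their chains too. Discard those variants as planned, pick the remaining pair with the most dependable partner coupling, and make the RNA stocks straight away.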